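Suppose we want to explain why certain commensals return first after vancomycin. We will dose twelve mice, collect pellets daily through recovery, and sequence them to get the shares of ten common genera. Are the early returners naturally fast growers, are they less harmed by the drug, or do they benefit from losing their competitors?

Those three explanations correspond to the growth, perturbation and interaction terms of a Lotka-Volterra model. Fit it to log-ratios, though, and you have treated total bacterial load as constant.

Which term suffers when load swings? You might guess interactions, since load multiplies only them. Yet they hold up fairly well, and perturbation effects do best. It is growth rates that can lose all agreement with a fit to absolute abundances. We know this from just one antibiotic-treated mouse dataset. The broken assumption is the probable cause, although sparse data could also be responsible.

So your most important step is to measure load in every pellet, for example by 16S qPCR per gram. Divide the loads by their mean and take the variance. If it is around 1 or higher, leave growth rates alone. Below that, expect interactions and drug effects to agree well, but the threshold is approximate and does not clear growth rates.

Next, pick as your reference an ever-present genus whose log share moves least. Re-express drug effects against the genus steadiest during dosing. This might reveal the signs of strong absolute effects while missing weak ones. It has barely been tested, so confirm the signs against an absolute fit. Don't expect a better reference to repair growth rates.

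Then refit, leaving out mice and varying the growth and interaction penalties. Because shares sum to one, the penalties decide how change is split between those terms. Put aside anything that switches sign or rank.

Finally, multiply shares by mean-scaled load and fit the absolute model. Use ridge for both fits, because elastic net can zero different coefficients in each. Subtract the reference's absolute parameters from the others, and correlate the fits separately for each class. Agreement shows consistency without proving either right.

Build your explanation only from classes that are stable and agree. If growth fails, or you have no loads, do not attribute early return to fast growth.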